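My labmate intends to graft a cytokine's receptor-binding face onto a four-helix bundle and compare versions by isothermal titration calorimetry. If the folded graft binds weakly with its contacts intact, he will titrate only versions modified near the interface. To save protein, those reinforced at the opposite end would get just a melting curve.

He should titrate those too. In a designed three-helix bundle, one far-end disulfide is known to raise apparent affinity more than tenfold and outperform motif-adjacent bonds, despite a parent melting near 70°C. A four-helix bundle may respond differently, but melting curves cannot tell him that. He should make single-disulfide variants at scattered sites that spare the contacts, including a scaffold-only pair connecting the far ends of the motif-bearing helices. Then he should titrate every purified monomer against the receptor, compare it with the parent, and keep the tightest.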